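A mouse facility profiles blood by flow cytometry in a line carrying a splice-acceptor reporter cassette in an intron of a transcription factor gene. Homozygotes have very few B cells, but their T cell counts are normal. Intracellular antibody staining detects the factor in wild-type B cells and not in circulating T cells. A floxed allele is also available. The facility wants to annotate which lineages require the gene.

Start with the transcript. If the cassette captures a fraction c of messages, then 1 − c can still encode normal protein. Suppose B cells need a fraction b of normal output and T cells need t. Whenever t < 1 − c < b, only B cells fail. The same counts would appear if T cells needed none, so adding mice cannot separate these explanations. Output must be brought to zero.

Check that recombining the floxed allele disrupts the coding sequence early, then cross carrier males to Sox2-Cre females. Backcross to remove Cre, intercross heterozygotes, and confirm protein loss in nulls by western blot. Count both lineages in null, cassette and wild-type animals of the same age and background, keeping heterozygotes separate. T cell loss in nulls would reveal a shared requirement. Some cassettes do prove equivalent to deletions, and those can stay in use.

The staining samples only mature cells, above a detection limit. Examine thymic precursors by single-cell sequencing or a tagged allele before annotating the lineage as lacking the factor.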